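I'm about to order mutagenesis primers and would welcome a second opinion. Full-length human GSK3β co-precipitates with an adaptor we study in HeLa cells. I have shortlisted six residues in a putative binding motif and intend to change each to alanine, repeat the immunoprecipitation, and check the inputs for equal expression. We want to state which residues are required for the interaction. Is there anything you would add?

Add S9A, alone and combined with each candidate, for fourteen constructs including wild type. A substitution might increase inhibitory S9 phosphorylation and weaken binding indirectly, which equal inputs would never reveal.

Probe all precipitates for adaptor, phospho-S9 and GSK3β, then normalise to GSK3β. Measure single mutants against wild type and double mutants against S9A, since lifting inhibition can shift binding too.

Higher phospho-S9 with rescue by S9A suggests a regulatory effect, while partial rescue allows a contact role as well. Reserve "required" for residues whose mutants fail on both backgrounds despite folding normally.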